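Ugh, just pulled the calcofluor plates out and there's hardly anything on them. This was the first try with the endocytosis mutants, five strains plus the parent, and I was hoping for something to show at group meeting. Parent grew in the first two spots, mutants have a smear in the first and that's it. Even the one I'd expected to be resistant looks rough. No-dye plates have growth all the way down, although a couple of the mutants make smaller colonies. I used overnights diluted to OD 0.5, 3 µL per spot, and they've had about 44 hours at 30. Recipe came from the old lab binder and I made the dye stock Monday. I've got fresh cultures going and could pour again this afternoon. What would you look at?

My bet is that the calcofluor is too strong for these strains. Your no-dye plates show the cells are fine, and endocytosis mutants are often hypersensitive, so a dose that limits the parent can flatten them all.

1. Check the recipe against Monday's stock, including the units and whether you used the same dye product. A stronger stock added at the old volume is an easy mistake.
2. Pour a range this afternoon, say 0, 2.5, 5, 10, 25 and 50 µg/mL, plus the binder dose if it differs. Add dye to agar at about 55°C and keep the plates dark. Buffer with 50 mM MES at about pH 6, since the dye precipitates in acidic medium.
3. Spot fivefold dilutions from OD 0.5, including chs3Δ if you have it. It should grow well, and if it fails too, suspect the stock or medium and remake them.
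4. Photograph on days two, three and four. Choose a dose where the parent is barely affected to show sensitivity, and a higher one for resistance, judging each mutant against its own no-dye growth.

Photograph today's plates and give them another day or two, as slow growers may yet appear. For group meeting, you can show them as preliminary evidence of sensitivity, though it is too early to write off your resistant candidate.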